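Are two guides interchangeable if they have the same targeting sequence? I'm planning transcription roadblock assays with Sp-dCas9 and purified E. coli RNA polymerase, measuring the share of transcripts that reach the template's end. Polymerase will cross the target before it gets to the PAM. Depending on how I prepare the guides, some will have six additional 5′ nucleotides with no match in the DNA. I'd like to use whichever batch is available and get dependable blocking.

Those six nucleotides sit at the very end of the complex that your polymerase hits first, the PAM-distal end. An unpaired tail there increases read-through, so don't mix the preparations. This is known for a six-nucleotide tail at one target with your enzymes and no GreB. The tail may assist the invading polymerase in unzipping the hybrid, or may loosen the hybrid in advance, but neither idea has been tested.

The easiest fix is to reverse the target. From the PAM-proximal side, blocking is nearly total and the tail makes no measurable difference.

If the direction is fixed, standardize on guides that start exactly at the targeting sequence. Extra bases that are verifiably cut off before loading don't count, but merely shortening the tail is no guarantee. Even a clean guide will leak about 40%, rising to about 70% with GreB.

To tighten the barrier, add a 5′ inverted repeat to the clean guide. This is the reverse complement of its first six or seven nucleotides. Under the same GreB-free conditions it cuts the leak to about 10%, probably by binding the displaced DNA strand across the bubble. Check it beside the clean guide on your template.

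If you still want to use the tailed batches, qualify them as follows:

1. Set up replicate single-round PAM-distal reactions with tailed and clean guides.
2. Equalize dCas9 occupancy, reaction time and GreB.
3. Add reactions lacking dCas9 and reactions with the target reversed.
4. Compare full-length yields. Troubleshoot binding first if the reversed target doesn't block, and draw no conclusion about the tail if neither guide blocks.

Accept the tailed batches for these conditions when both guides clearly suppress full-length RNA and agree within your tolerance. If the tail raises yield only from the distal side, retire those batches or turn the target around.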